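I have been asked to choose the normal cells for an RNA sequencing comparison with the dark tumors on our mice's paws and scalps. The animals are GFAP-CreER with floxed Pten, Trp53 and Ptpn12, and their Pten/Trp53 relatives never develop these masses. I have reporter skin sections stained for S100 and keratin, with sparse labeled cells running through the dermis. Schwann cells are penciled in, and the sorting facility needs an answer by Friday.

Normally I would pick a known GFAP-expressing lineage, but that overlooks endothelium, which these stains cannot identify. This driver can hit rare skin endothelial cells, silent after Pten/Trp53 loss yet sufficient for angiosarcoma once Ptpn12 goes too. That is established for only one line, so I will check ours. I will stain reporter skin for CD31 and ERG, find vessels first, and score thousands of endothelial cells across mice by confocal microscopy. Labeled endothelium, together with malignant, CD31-positive, PROX1-negative tumors carrying recombined alleles, would make skin blood endothelium my comparator.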